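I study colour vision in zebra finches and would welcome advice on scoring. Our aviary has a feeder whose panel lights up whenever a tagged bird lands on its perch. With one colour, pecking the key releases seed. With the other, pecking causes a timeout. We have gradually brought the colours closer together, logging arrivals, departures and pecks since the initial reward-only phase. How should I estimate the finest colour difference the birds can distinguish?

A landing starts your trial whether or not the bird wants seed. If finches often touch down and fly straight off, counting those landings as decisions not to peck will swell false alarms and understate their colour vision. This reasoning comes from mouse drinking tasks, so check that it fits your birds.

Using the reward-only phase, plot time on the perch for landings with and without pecks. Filter only if you see a separate peak of brief, peckless landings. Choose a time limit just past it, under which pecks are rare, and commit to it before scoring. Then set aside all shorter landings, using the same limit for both colours, pecked or not.

For each bird and colour pair, work out (peckless landings + 0.5)/(landings + 1) for each colour over the same days. Subtract the rewarded colour's probit-transformed rate from the timeout colour's to obtain d′, and interpolate to d′ = 1.

Show that estimate next to the one from all landings, and try slightly different limits. A bird may also leave instantly because it saw the timeout colour, which you should suspect if that colour loses a larger share of landings.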